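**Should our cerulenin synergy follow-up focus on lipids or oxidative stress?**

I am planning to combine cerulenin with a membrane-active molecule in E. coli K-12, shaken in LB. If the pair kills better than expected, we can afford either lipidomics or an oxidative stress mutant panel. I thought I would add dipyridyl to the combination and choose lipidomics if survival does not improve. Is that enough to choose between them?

**Best answer**

Chelator rescue is the customary shortcut, but it assumes that the chelator really suppresses radicals. With the membrane-active compound SM10, dipyridyl increases both killing and radical probe signal in an aerobically grown E. coli strain. It does neither alone, so a chelator-only tube gives no warning. Other labs see protection with other compounds, which means your pair needs its own check.

Run solvent, each drug and the combination with 0, 250 and 500 µM dipyridyl. Measure viable counts and fluorescence from the hydroxyl radical probe HPF in three independent cultures, including samples without dye. Extra killing or an undiminished signal disqualifies dipyridyl. Otherwise, rescue means radicals may contribute, while unchanged killing argues against a requirement only if fluorescence returns to baseline.

Then repeat the four treatments without chelator, in air and in sealed, argon-purged broth. Use anaerobic starters for the latter, with an obligate aerobe as a no-growth control. Weaker synergy there would only hint at reactive oxygen, since metabolism also changes, but would justify the mutant panel. If synergy persists with little signal and no aerobe growth, spend the money on lipidomics.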